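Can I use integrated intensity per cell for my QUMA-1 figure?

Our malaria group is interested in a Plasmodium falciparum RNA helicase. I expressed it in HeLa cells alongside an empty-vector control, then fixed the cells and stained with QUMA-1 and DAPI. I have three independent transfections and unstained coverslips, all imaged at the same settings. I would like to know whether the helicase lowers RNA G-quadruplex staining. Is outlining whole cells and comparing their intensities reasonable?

Yes, that is a reasonable analysis for these images.

Whole-cell QUMA-1 intensity becomes misleading when the cells on the slide are fixed P. falciparum, and possibly other small cells with guanine-poor RNA. In the parasite, much of the fluorescence appears to come from nuclear DNA, so you need DNase and RNase controls before assigning any of it to RNA.

Your coverslips carry HeLa cells, though. Only the helicase comes from the parasite. The dye is encountering a human genome and transcriptome, which is the setting where its RNA selectivity is established.

Go ahead and outline the cells, checking that the images are not saturated. For each cell, take the integrated intensity and subtract its area multiplied by the mean pixel intensity of unstained cells. Average within each transfection, then compare helicase with empty vector, using the transfections as your replicates.

Describe the outcome as relative RNA G-quadruplex staining in fixed cells, since it does not tell you how much RNA was folded while they were alive.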